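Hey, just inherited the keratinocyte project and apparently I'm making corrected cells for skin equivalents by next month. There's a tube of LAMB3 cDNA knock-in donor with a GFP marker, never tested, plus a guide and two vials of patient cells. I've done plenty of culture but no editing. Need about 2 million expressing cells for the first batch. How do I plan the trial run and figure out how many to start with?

Run a small pilot, then size the batch from its yield. Check the donor map first: GFP with its own promoter can glow without integration or LAMB3 expression. At some loci that promoter may also suppress the native one, despite an intervening polyA, so allow that an untested donor like this could give almost no protein.

1. Sequence the donor and confirm the guide matches the patient's DNA but can't recut the insert. Practise on normal keratinocytes if possible.
2. Thaw one vial, expand with your usual feeders or medium plus 10 µM Y-27632, and freeze backups.
3. Nucleofect 200,000 cells per 20 µl with about 40 pmol Cas9 and 80 pmol guide. Assuming it's a plasmid, try 0.5 and 1 µg donor, plus mock, guide/Cas9-only and donor-only controls.
4. Count survivors at 48 hours and check cutting by sequencing on day 3. At day 10 to 14, measure GFP, sort, check both junctions and stain for laminin-332 against normal and uncorrected cells. Trust GFP only if nearly all green cells make the protein.

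Starting cells equal 2 million divided by the product of survival, fraction expressing LAMB3 by staining, sort recovery and fold expansion. With placeholder values of 40%, 5%, 50% and 50-fold, that's 4 million, which I'd double for safety.

Poor cutting means fixing the guide or delivery, while good cutting with little knock-in favours AAV6, though fitting it means dropping GFP. Correct integration without protein calls for redesign, such as LAMB3-P2A-GFP with no internal promoter. Keep the pilot's positives growing, as they may supply your first batch. Warn people now that six to eight weeks is more realistic than four.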